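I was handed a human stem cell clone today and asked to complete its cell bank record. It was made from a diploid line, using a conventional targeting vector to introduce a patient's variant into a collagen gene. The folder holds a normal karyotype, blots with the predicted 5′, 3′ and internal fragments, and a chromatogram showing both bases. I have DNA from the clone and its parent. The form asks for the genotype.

Writing "one mutant, one normal" now could undercount the normal copies. If recombination duplicated a region extending past the restriction sites, I would get these same bands and both bases, and tens of kilobases would be invisible on a karyotype. I have no reliable frequency for that event, so I should test this clone.

I can't breed away the untargeted chromosome, and peak heights are too crude, so I need dosage. I'll run digital PCR on both DNAs, with a target next to the variant that amplifies from either version and a reference on another chromosome. Then I'll divide the clone's target/reference ratio by the parent's and double it. Allele-specific probes will give me the split.

With two copies at 1:1, I can sign the record. With three at two normal to one mutant, I'll hold the clone, request genome sequencing and look for other genes inside the duplicated interval. For today, the entry reads, "The variant is present, and fragments are consistent with correct targeting."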